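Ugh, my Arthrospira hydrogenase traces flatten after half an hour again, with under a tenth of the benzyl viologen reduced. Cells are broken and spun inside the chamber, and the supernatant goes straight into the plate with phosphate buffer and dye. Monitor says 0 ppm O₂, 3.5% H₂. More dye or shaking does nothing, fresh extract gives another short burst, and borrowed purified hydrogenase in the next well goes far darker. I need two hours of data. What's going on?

My first suspect is the untreated supernatant, where cyanobacterial hydrogenase can stall despite anaerobic handling. The darker purified control and the burst from fresh extract argue against hydrogen supply or equilibrium being the limit.

Desalt 0.5 mL on a 5 mL column equilibrated with anoxic buffer, then add fresh reduced glutathione to 2.5 mM (oxidised stocks inhibit). Desalting probably removes small inhibitors or residual oxygen, while the thiol probably helps reactivation. To check this works for Arthrospira, compare untreated, desalted and desalted plus glutathione portions at equal protein for two hours, with a glutathione-only blank. Try 2.5 mM in the assay buffer too.

Next, thylakoid fragments can evolve oxygen in room light, which the chamber monitor would never see. That both reoxidises the dye and knocks out the enzyme. Work in dim light and keep the plate dark, reading every two minutes. Add 10 to 20 µM DCMU to block photosystem II, or remove membranes at 100,000 g for an hour in sealed tubes. For extra protection, use 10 mM glucose, 10 U/mL glucose oxidase and 100 U/mL catalase, with a blank lacking extract.

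The enzyme may also be unstable once diluted. For that, add 10% glycerol, 1 mg/mL BSA and EDTA-free protease inhibitors, and run at 25 °C.

If traces still flatten, compare lit, dark and lit plus DCMU wells, with matched solvent, each with and without stabilisers. Rescue by darkness or DCMU points to oxygen, while rescue by stabilisers alone points to instability.

If nothing holds for two hours, keep intact cells dark and anaerobic, and break a fresh aliquot for an initial rate at each time point.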